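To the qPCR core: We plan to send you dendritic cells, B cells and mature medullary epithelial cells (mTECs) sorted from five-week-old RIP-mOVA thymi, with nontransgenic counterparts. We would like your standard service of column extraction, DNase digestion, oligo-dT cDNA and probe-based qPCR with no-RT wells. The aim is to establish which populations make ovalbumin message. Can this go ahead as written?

Thank you for the details. Genomic DNA is the usual fear with a transgene, but your digestion and no-RT wells cover that. Our concern is that the readout is less selective than your question. When two substances feed one number, the one you care about gets credit for both. Protein assays on isolated fat cells suffer this way: albumin left from the buffers is counted as cellular protein, so the sample seems richer than it is.

Your extra contributor could be antisense Ova RNA. If polyadenylated, it is copied by oligo-dT, yields the same amplicon as the message, and leaves no-RT wells clean. A population with no message could thus be reported as making it.

In RIP-mOVA, you should in fact expect signal across several antigen-presenting subsets, dendritic cells included. Antisense is a plausible explanation, although true expression remains possible. RIP-OVAhi shares the promoter yet reads positive only in mature mTECs, so restriction has to be established for your line, strand by strand.

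Please let us add three reverse transcriptions per population: reverse primer to copy sense RNA, forward primer to copy antisense, and enzyme without primer to measure self-priming. If self-priming is substantial, we will move to tagged primers. We will estimate sense (S) and antisense (A) copies above background from standard curves and report S and S/(S+A). Since this assay needs validating, please also save a thymus for sense-RNA in situ hybridisation with cell markers.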